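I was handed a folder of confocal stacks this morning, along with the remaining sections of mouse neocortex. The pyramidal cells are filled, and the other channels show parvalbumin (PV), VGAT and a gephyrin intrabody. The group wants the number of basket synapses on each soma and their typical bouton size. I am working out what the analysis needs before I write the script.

A quick gephyrin pairing would give me too few synapses and too large a mean bouton. Gephyrin is undetectable at roughly 20–35% of verified somatic inhibitory synapses, and intrabody imaging can leave about 60% of PV appositions unpaired, bystanders included. I will therefore stain the spare sections for GABA-A receptor α1 too, accept PV/VGAT boutons with receptor between them and the soma, and only then record gephyrin. Since reports are sparse and conflicting, I will check some gephyrin-negative contacts by array tomography before trusting my totals.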